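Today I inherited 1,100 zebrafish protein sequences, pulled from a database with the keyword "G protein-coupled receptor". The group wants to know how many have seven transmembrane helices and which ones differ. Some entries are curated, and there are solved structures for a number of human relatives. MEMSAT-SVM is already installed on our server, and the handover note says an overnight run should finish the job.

One run would give me numbers, but how would I know they were right? The tool's reputation comes from nonredundant benchmarks. My file is full of paralogs, so one overlooked helix could be overlooked hundreds of times, spoiling perhaps half the counts. Profiles will not protect me, and neither will the fame of this fold.

I cannot borrow somebody else's winner either. Findings conflict between labs, and HMMTOP and TMHMM can swap places between receptor sets without anyone knowing why. Our installed tool may be fine, but I have to find out.

1. I will estimate the expected seven-helix share from curated records, since keywords let in nonmembers.
2. I will trim transit and signal peptides, which can pass for helices. Wherever I cut a signal peptide, I will fix the new N-terminus as non-cytosolic.
3. I will run several predictors with different algorithms and score them on well-characterized members of every large subfamily, using our exact pipeline. This deserves most of my time.
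4. I will transfer experimental topology where a homolog has over 40% identity, over 80% of my query's length and every helix covered by the alignment.
5. I will weight predictors by per-protein accuracy, from 0 to 1, and experiments by about 20. A label's support at a residue is the weight behind it divided by the total weight. Those supports will constrain a topology hidden Markov model.
6. I will calculate reliability as the mean posterior probability of the labels along the best path, starting with a cutoff near 0.85 and recalibrating it on our data.
7. I will examine odd counts, split votes and low reliabilities before calling anything biology.

I should keep some known receptors out of the tuning so that my final check is blind. If the group only wants a descriptive plot, curated counts will do where they exist, with a note that many are predictions too.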